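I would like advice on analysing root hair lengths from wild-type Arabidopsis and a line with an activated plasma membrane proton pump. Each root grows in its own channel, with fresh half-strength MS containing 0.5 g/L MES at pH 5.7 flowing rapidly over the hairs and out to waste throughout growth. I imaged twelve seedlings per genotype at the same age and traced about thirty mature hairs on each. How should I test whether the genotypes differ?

Compare them directly. On plates or in still liquid, activated pumps can acidify weakly buffered medium enough to shorten hairs, which calls for a parallel set with 10 mM MES. Your rapid flow carries released acid away and continually supplies both genotypes with medium at pH 5.7, so that extra set is unnecessary.

Average the hair lengths within each seedling, then compare the two sets of twelve means with Welch's t-test. Report mutant minus wild type with its confidence interval, and interpret it as the genotype effect under your growth conditions.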